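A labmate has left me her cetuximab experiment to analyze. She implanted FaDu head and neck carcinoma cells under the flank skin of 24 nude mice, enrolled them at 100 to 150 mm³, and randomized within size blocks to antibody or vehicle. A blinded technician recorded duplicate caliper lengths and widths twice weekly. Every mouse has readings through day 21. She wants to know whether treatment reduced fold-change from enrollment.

A hasty verdict would discard usable baselines because the experiment combines head and neck cancer, calipers and a start near 100 mm³. That worry belongs to tumors implanted in the cheek. There, a small mass is embedded in muscle, and the instrument can report that much volume from normal tissue alone. Such experiments need imaged baselines, or fixed-day randomization without ratios.

These cells went under the flank skin. At this size, a flank tumor stands out as a nodule whose edges the jaws can reach. The origin of the cell line does not change that anatomy, so I will do the ordinary analysis.

1. I will check animal identities, dates and units, and confirm that width is always the shorter dimension. Any apparent typing errors will be checked against the original records while the groups are still coded.
2. I will calculate length × width²/2 for each reading and average the two volumes from each visit.
3. I will plot every mouse's curve and summarize starting volumes by arm, keeping all randomized animals in their assigned groups.
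4. I will divide day 21 volume by enrollment volume and take the logarithm, giving one outcome per mouse.
5. I will fit that outcome against treatment and size block, then look at the residuals for unequal variance or an animal that dominates the fit.
6. I will back-transform the treatment estimate and its 95% confidence interval. This gives fold-change on cetuximab relative to fold-change on vehicle, with values below one indicating less growth.

My note to her will include that estimate, the individual curves and the final absolute volumes. The methods will state the implantation site and the formula, since caliper volumes are always approximations. Nothing here calls for scanning the animals or changing her endpoint.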